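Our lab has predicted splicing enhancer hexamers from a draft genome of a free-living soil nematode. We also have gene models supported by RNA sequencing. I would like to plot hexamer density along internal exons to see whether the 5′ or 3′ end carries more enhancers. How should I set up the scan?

Vet your predictions first, because an artefactual list can flatten or invert the profile. Compare its base composition with coding sequence and verified enhancers, which are often A-rich and C-poor. Then, separately for each exon end, regress amino acid frequencies on distance over codons 2 to 34. Rank-correlate those slopes with each amino acid's codon enrichment in your hexamers, relative to random sets matching genomic codon usage. A negative correlation supports scanning, without proving function. If the list fails, don't substitute mammalian motifs at the 5′ end, where nematode trends differ from those of mammals.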